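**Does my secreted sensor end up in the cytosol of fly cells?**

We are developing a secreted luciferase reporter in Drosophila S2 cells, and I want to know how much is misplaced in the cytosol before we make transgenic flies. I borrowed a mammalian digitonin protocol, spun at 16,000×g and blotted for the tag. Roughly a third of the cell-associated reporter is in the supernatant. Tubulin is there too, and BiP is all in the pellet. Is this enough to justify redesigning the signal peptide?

**Best answer**

Hold off on the redesign. A correctly secreted reporter passes through small transport vesicles, and many of those will still be floating after your spin. BiP can look perfect throughout because it mainly resides in the ER. Your third is therefore the most free reporter that the extract could contain, and the true amount might be close to none.

The essential fix is to pellet those vesicles. Here is the whole workflow.

1. Titrate digitonin on S2 cells until cytosol is released without BiP. A starting point is two million washed cells in 100 µl of isotonic buffer with 0.01% digitonin, on ice for 10 minutes.
2. Do your 16,000×g spin (10 minutes, 4°C), and set aside the pellet and a sample of the liquid.
3. Take the remaining liquid to 100,000×g (30 minutes, 4°C), and collect pellet and supernatant separately.
4. Run every fraction on a blot. The cleared sample should keep a cytosolic marker such as Hsp90 and be free of BiP, PDI and a vesicle marker. ERGIC-53 is the mammalian choice, so validate a reagent for its fly counterpart.
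5. Add trypsin to samples of both supernatants, trying 0.3 mg/ml for an hour at 4°C with no detergent. Exposed reporter should be lost and packaged reporter spared. Run a Triton X-100 tube too, since a tightly folded luciferase may resist digestion anyway. If it does, use detergent-free immunodepletion with an unrelated antibody as the control.
6. Correct for the cell equivalents loaded. Your soluble cytosolic share is cleared supernatant / (cleared supernatant + first pellet + second pellet).

The evidence behind this comes from qualitative blots in a human line, so let these controls tell you how large the effect is in flies. The ratio also misses aggregates and reporter stuck to membrane surfaces, which protease protection and flotation of the pellets can reveal.

If plenty remains free, check signal peptide cleavage. Uncleaved reporter suggests failed ER entry and supports a redesign, whereas cleaved reporter suggests that it entered and came back out.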